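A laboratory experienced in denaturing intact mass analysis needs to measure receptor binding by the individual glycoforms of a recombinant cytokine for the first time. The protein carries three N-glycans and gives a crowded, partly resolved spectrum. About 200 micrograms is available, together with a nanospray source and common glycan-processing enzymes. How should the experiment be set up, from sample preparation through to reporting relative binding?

Use native MS to compare each glycoform with and without receptor. Exchange 50 µg into 150 mM ammonium acetate, pH 7, and desialylate half to reduce crowding, keeping the rest untreated. Trimming can alter binding, even erasing the effect of a sugar that stays attached, such as core fucose. Use another 10 µg for PNGase F treatment and denaturing analysis to anchor assignments.

Spray about 2 to 5 µM cytokine alone and with 0.25, 0.5, 1 and 2 equivalents of receptor, ideally a homogeneously glycosylated or nonglycosylated active ectodomain. Use gentle source settings and high m/z transmission, with three independent mixtures and a nonbinding protein control. Compare both halves at the same receptor dose wherever peaks resolve.

Report each composition's bound/free ratio relative to a reference glycoform, with standard deviations, using subsaturating points. Give each half its own reference, since equal binding after desialylation does not establish equal binding before it. If the complex is unresolved, capture on immobilized receptor and compare input, unbound and eluted fractions by your familiar denaturing method.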